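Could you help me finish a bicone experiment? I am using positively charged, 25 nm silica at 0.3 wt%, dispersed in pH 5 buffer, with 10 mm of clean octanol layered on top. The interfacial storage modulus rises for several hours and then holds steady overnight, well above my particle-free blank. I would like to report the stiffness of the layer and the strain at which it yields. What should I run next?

Curves like yours arise when particles diffuse to the interface, attach and form a connected layer whose stiffness levels off as it fills. A rising modulus can mislead when dense particles are dispersed in the upper oil. Water entering octanol can then apparently aggregate them, and the bicone registers the sediment that lands on the interface. Your silica is in the lower, aqueous phase, so any aggregates sink away from the interface. You can proceed normally, without a settling series at different oil water contents.

Repeat the time sweep on fresh samples at fixed temperature, using a strain small enough to stay in the linear range. Once the modulus is steady, run a frequency sweep, and apply the usual correction for drag from both bulk liquids. Run the amplitude sweep last, from low strain to high, because it damages the layer.

Report the plateau storage and loss moduli with their spread, along with frequency, pH and interface age. Give the yield strain with your criterion, such as the crossover of the two moduli.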